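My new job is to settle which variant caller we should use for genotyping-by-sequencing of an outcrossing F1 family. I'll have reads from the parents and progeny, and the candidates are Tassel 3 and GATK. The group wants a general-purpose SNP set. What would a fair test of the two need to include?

These data come from sequencing the same restriction fragments in many siblings. Most positions are identical throughout the family, and a few miscalls can make any of them look like a SNP.

If I score only segregating markers, I'll never see those. In cassava, the callers are similarly accurate on such markers, while Tassel 3 at genotype quality 99 can report around thirtyfold more false SNPs than GATK 3.4 at 20. I need to measure this for our family and versions.

I'll strip out unrelated samples, repeats and fixed non-reference sites, then require about 80% call rate after quality filtering. Heterozygosity under 0.2 implies AA×AA, so every minor-allele call counts as wrong. Over 0.8 implies AA×aa, so homozygous progeny count. In between, minor allele frequency up to 0.37 implies AA×Aa, where I count minor-allele homozygotes. Anything higher implies Aa×Aa, where I count homozygous parents.

The scheme rests on inheritance, without confirmation from independent genotypes. I'll sweep quality cutoffs, match the callers on total AA×Aa and Aa×Aa calls, and choose on all four counts, reading AA×AA first.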